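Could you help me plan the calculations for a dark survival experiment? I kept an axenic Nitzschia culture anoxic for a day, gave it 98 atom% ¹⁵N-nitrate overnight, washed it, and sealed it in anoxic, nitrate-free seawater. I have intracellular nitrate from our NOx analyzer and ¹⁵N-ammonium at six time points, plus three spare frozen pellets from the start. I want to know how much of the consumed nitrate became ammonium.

Start with those pellets. Old nitrate can survive starvation and washing, leaving the store only about half labeled. Your analyzer counts all of it, but your ammonium assay sees only labeled product.

Extract the pellets by freezing and thawing, measure ¹⁵N-nitrate and total nitrate in each, and calculate f = ¹⁵N-nitrate / total nitrate. Provided f stays constant, your yield is the increase in excess ¹⁵N-ammonium / (f × stored nitrate consumed). If f is 0.5, the yield doubles. Do this before seeking another sink, because a gap may simply be unlabeled ammonium.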